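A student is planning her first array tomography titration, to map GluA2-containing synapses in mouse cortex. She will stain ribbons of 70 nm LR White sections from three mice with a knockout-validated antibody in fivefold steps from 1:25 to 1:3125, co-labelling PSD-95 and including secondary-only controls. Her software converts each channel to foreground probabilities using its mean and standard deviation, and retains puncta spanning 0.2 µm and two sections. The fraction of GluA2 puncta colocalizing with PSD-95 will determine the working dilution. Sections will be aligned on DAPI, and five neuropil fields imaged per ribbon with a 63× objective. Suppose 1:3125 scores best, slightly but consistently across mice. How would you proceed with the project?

I first want to know what could make such a dilute antibody win. Dilution can suppress off-target binding, so the result may be real. But the score only asks how many detected GluA2 puncta lie on PSD-95. An antibody that finds just the richest tenth of synapses could score almost perfectly while producing a badly incomplete map.

The software adds a subtler problem. Each channel is scaled to its own mean and standard deviation, so the effective threshold falls as staining fades. At 1:3125, faint signal that was negligible at 1:125 could become foreground. Random noise worries me little, because it should rarely pass the size and two-section filters or favour PSD-95. Bleed-through from PSD-95, or the GluA2 secondary recognizing the PSD-95 primary, is different. Either would produce puncta of the right size, persisting across sections and colocalizing almost perfectly. Because PSD-95 staining stays constant, this artefact would gain weight with dilution and repeat in every mouse.

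Would the controls catch it? Secondary-only sections lack the PSD-95 primary, so they lack the source of that signal. Knockout validation supports the antibody's specificity but says nothing about channel separation here. DAPI alignment and field selection concern me less, since neither should systematically favour one dilution.

I would not adopt 1:3125 yet. I am fairly sure the score alone could mislead, though unsure whether sparse labelling or crosstalk is contributing. I would first stain ribbons with PSD-95 and both secondaries, omitting only the GluA2 primary, and compare raw intensities and detected puncta at identical settings. I would then use the existing images to calculate the fraction of PSD-95 puncta carrying GluA2, choosing a dilution that stays clearly above that control and preserves coverage with good colocalization. If 1:3125 meets both conditions, she can map with it.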